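Preserving a specimen can move the very material it is meant to hold still. Formaldehyde gathers suspended nerve terminals into clumps, probably because crosslinking cannot be fully stopped. The particles then measure too large, and accidental partners look like real synapses.

Muscle set in Technovit 9100 resin changes differently. X-ray scattering shows its filaments packed closer than in fresh tissue, while collagen's repeating signal can be lost altogether, for reasons not understood. The common pattern is that a product of processing can be mistaken for biology.

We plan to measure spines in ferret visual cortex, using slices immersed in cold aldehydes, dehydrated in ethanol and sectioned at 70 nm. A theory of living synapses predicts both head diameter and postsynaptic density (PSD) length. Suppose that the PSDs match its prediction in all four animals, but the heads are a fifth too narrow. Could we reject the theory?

The verdict would rest on a single preparation, whose distortions can be both reproducible and selective.

| Role | Terminals | Muscle | Spines |
|---|---|---|---|
| Treatment | Fixation | Fixation and embedding | Fixation and dehydration |
| Altered size | Particles larger | Lattice tighter | Heads possibly smaller |
| False inference | Extra synapses | Collagen absent | Theory wrong |

As muscle warns, two components need not respond alike, so correct PSDs cannot certify the heads. The parallels don't supply the direction of error. That comes from mouse cortical slices, where this treatment can shrink heads and leave PSDs unchanged, just the result supposed here.

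Results differ between laboratories, and ferrets need their own check. Before rejecting anything, compare chemically processed and high-pressure-frozen tissue from the same animals, with about 300 profiles each. Calibrate the structures independently, taking ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs as first guesses, and then retest the theory.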